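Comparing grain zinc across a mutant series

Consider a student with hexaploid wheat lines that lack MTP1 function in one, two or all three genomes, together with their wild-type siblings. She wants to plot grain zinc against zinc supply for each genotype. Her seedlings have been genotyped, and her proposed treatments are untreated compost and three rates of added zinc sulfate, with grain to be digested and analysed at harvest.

For the complete knockout, even the lowest of these treatments is likely to be toxic. Its nodes no longer buffer the zinc moving towards the ear, and both pollen and carpels can fail outright in untreated compost. There is then no grain to analyse. Dropping from about 40 to 20 mg/kg soil zinc corrects height without restoring selfed seed.

Build the series upwards from conditions that permit fertility. Free the young roots of all compost by washing, and establish every genotype in equal parts sand and perlite by volume. Apply a full nutrient solution with ZnSO₄ at 0.005 µM on three days each week until harvest. Use a pilot with increasing doses to find where seed set stops, as that limit has not been mapped. Verify the baseline against wild type too, because experience is confined to one cultivar.

Compost treatments remain useful for partial mutants, some of which nearly double their grain zinc, though only when zinc is added. For complete knockouts in compost, record height, pollen viability, and zinc in nodes and flowers.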